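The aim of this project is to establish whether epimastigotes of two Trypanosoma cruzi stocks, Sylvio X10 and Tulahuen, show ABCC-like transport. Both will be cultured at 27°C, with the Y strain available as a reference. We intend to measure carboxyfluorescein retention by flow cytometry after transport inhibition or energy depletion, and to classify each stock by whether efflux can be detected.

Classification will rest first on assays at 37°C. In Y strain epimastigotes, probenecid, indomethacin and azide move few cells into the retaining gate at 27°C, and about three to eight times as many at 37°C. A survey confined to the culture temperature could thus label a transporting stock as negative. The same gain cannot be assumed for our two stocks, so each will also be assayed at 27°C.

1. Divide every culture, including the Y reference, between 37°C and 27°C. Hold each portion at its temperature for all incubations.

2. Prepare inhibitor tubes with 7.5 mM probenecid, 600 µM indomethacin or 200 µM MK-571, plus solvent controls. MK-571 is the most effective of these in the Y strain at either temperature. Do not raise indomethacin to 900 µM or MK-571 to 300 µM, as those doses are toxic over 24 hours.

3. For energy depletion, pretreat separate tubes for 60 minutes with 40 mM azide in glucose-free PBS. Use PBS in place of RPMI in the next two steps for these tubes and their azide-free controls.

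4. Load for 30 minutes with 5 µM carboxyfluorescein diacetate in glucose-containing RPMI, with transport inhibitors present. Read an aliquot immediately, so that unequal loading is not mistaken for blocked efflux.

5. Transfer the cells to dye-free RPMI containing the same transport inhibitors for 30 minutes.

6. Apply a dead-cell stain to every treatment, since tolerance of these doses at 37°C needs checking. Acquire the samples and exclude dead cells.

7. Set the retaining gate from the control matched for stock, temperature and medium. Calculate the shift by subtracting the control percentage from the treated percentage.

Shifts will be reported separately for each temperature and will not be treated as measures of transporter activity. No stock will be called negative on a weak 27°C response alone. Any stock with a reproducible inhibitor-induced shift in viable cells that loading does not explain will be classified as having detectable efflux.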